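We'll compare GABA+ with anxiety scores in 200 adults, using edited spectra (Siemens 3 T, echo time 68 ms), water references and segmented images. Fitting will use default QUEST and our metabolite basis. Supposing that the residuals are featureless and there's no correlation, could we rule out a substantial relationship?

Sample size is the standard objection, but 200 is ample for a substantial correlation. However, your estimates depend on an untested premise about what makes up the measurement, and estimates shift to compensate for false premises. Virologists who assume that two reporter colours contribute equally, when they don't, undercount the genomes founding a cell's infection.

Your premise is that only metabolites contribute. GABA probably widens to include macromolecules and an unrelated 3.2 ppm signal, whose variation could dilute a real relationship.

So you couldn't yet, because featureless residuals can accompany worse tracking of individuals than visibly imperfect fits. Plot the average GABA component and see whether it spans 3.2 ppm. Refit with a stiff baseline and a macromolecule Gaussian (3.0 ppm, 14 Hz, two protons), sum it with GABA, and look again. Before interpreting the null, compare how both versions rank-correlate with grey matter fraction, using water-referenced values uncorrected for tissue.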